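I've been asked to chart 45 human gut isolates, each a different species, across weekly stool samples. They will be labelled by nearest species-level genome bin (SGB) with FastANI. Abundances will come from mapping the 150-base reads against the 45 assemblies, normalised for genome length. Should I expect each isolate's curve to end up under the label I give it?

Attaching abundances to labelled isolates makes me ask whether two classifiers are naming things independently. If so, one organism can acquire two names and the join can fail. That happens with MetaPhlAn, whose markers can put a whole bin's isolates under an SGB other than their nearest by genome similarity. Reconciling those takes simulated reads run through the profiler.

But my abundances come from mapping to our own assemblies. Each number is attached to a genome from the outset, and no second classifier gets to name it. Changing the SGB label would only change the caption.

So yes, I expect curves and labels to correspond. I'll map the reads, join on assembly identifier, and plot.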